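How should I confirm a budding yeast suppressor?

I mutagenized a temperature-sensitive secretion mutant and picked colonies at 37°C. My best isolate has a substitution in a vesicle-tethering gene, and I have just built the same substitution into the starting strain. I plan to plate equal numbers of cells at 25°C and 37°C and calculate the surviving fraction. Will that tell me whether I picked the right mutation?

Best answer: It will if the rebuilt strain survives as well as the isolate. A blank plate would settle little. You selected a whole genome at 37°C, and other mutations may have helped. Alone, your substitution might improve secretion yet leave cells short of what they need to form colonies.

First plate the starting strain at 37, 36.5, 36°C and onward until colonies begin to appear. A modest improvement should be visible at that edge. Commit to those temperatures, then plate the starting strain, isolate and independent rebuilt clones together at each. Keep a probe beside the plates, since half a degree can change the answer. Divide counts by each strain's 25°C count, compare within temperatures, and report them all.

Rescue only at the milder settings means you have a partial suppressor, and better survival of the isolate suggests background help. How often this happens is uncertain, so check your case by also reverting the substitution in the isolate. Drop the candidate only if reversion changes nothing and the rebuilt clones fail even near the edge.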